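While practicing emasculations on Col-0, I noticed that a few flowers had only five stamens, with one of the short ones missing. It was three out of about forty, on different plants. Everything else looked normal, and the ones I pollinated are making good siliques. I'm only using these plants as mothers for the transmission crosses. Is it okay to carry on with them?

Yes, carry on with them. Wild-type Col-0 quite often lacks one of the two short, lateral stamens, and three flowers in forty on otherwise normal plants is ordinary variation. It won't affect your transmission ratios, and the good siliques show that the pistils are working.

Just count the anthers as you remove them. When you find only five, look low down beside the pistil, because a short stamen is easy to miss and could self the flower. While you're practicing, leave two or three emasculated buds unpollinated as well. If they set no seed, your technique is clean.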